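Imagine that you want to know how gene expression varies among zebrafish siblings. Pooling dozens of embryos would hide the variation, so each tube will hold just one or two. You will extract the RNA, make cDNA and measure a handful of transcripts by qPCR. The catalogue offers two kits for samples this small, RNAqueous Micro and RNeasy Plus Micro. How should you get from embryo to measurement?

Choose RNeasy Plus Micro, and put every lysate through its gDNA Eliminator column. Either kit carries over substantial genomic DNA if you omit its removal step, and qPCR can amplify that DNA along with your cDNA.

Many of you would have picked RNAqueous because it includes DNase. Yet at this input, its RNA is still contaminated after that treatment, and even a second digest leaves some DNA. The RNeasy column alone leaves hardly any, at the price of slightly less intact mRNA.

Next, test what you have made. Put 2 ng of RNA, without reverse transcription, into qPCR for the gene elfa and the repeat loopern4, using primers that amplify genomic DNA. Include water and a genomic DNA control, which must amplify. Why a repeat? Each genome supplies many copies, so it exposes traces that the gene misses.

If elfa amplifies or loopern4 is strong, digest with Heat&Run and retest, changing kits if the signal persists. A weak repeat signal alone makes digestion optional. If neither assay exceeds water, make your cDNA.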